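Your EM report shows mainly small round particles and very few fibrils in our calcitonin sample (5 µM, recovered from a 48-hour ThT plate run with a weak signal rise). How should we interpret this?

Most likely, little of the calcitonin formed fibrils, which fits the weak ThT rise. At 5 µM (about 17 µg/mL), human calcitonin may still be in its lag phase at 48 hours, and salmon calcitonin is much slower. The round particles could be oligomers, but EM alone cannot establish that they are peptide, or that they would become fibrils.

I would consider these explanations, in order:

1. Assembly is slow at this concentration, particularly if peptide sticks to the plate. Use a non-binding plate and compare 5, 25 and 100 µM. Also add 5% freshly sonicated seeds at 5 µM, since a prompt rise would show that nucleation was limiting.

2. The particles are background. Buffer components and stain can produce round objects, especially phosphate with uranyl stains. Compare grids of fresh peptide and of ThT buffer incubated without peptide, rinsing briefly with water before staining.

3. Fibrils were missed during recovery. They clump, settle and cling to wells, so pipette across the bottom and apply the sample without spinning. Refill the emptied well with ThT buffer and reread it to check for material left behind.

4. ThT changed the assembly. A typical 20 µM would be a fourfold excess over your peptide. Incubate parallel wells without dye, and if EM shows more fibrils, use less ThT or stain only at the endpoint.

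The quickest first check is the peptide-free grid, since similar particles there would undermine the oligomer interpretation. The other comparisons fit on one plate, run in triplicate for four to five days and well sealed. If it remains ambiguous, spin an aliquot at 100,000 g for an hour and measure the supernatant by HPLC against the starting solution, remembering that small oligomers stay soluble.

For now, I would report “predominantly small round particles with sparse fibrils” and avoid estimating proportions, because different species stick to grids differently.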